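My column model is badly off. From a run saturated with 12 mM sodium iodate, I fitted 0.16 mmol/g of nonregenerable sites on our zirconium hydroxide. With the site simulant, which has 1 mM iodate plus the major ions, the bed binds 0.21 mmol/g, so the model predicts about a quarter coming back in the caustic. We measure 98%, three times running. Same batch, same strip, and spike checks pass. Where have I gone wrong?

The likely mistake is treating 0.16 mmol/g as a fixed population of sites that fills first under any conditions. It is really what stayed behind after that particular 12 mM loading. On this material, concentrated pure iodate leaves a residue that resists caustic, while more dilute feed containing sulfate binds less and usually strips almost completely. A fixed percentage won't transfer either. Your simulant runs leave only about 0.004 mmol/g, and with three repeats and good spikes I'd believe them.

You changed both concentration and matrix, so there are three explanations worth considering. The first two may act together, and which matters more is uncertain:

- The major ions may keep iodate off the sites that hold it irreversibly, probably by inner-sphere binding, leaving mostly reversible exchange. Sulfate is the likely competitor, since chloride and nitrate bind weakly, and a different pH could contribute. You would then need parameters fitted in the simulant.

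- The heavy loading may have created the retention. Concentrated iodate may promote that inner-sphere binding, drive uptake into poorly accessible pores or possibly form a zirconium iodate phase. In that case, the retained amount needs to depend on loading and contact time.

- The saturated run may never have finished stripping. If its last fraction still contained iodate, the fit counted a slow tail as permanent, and a desorption rate term would describe it better. If you obtained uptake by difference, also check that you subtracted the feed held in the pores and tubing.

The quickest way to separate the first two is to run fresh portions with 1 mM iodate alone and 12 mM iodate in simulant, matching pH and contact time. Retention only at 12 mM points to loading, while retention only without the major ions points to competition. Soak the stripped solids in fresh caustic overnight, and any substantial further release points to slow desorption.

Do check that the simulant runs began on fresh material. If they reused the saturated bed, its irreversible sites could already have been full, and 98% would be consistent with your model.

Otherwise, set the nonregenerable term near zero for site conditions and refit to the simulant data. Then test it over ten or so cycles, including your highest expected iodate and lowest sulfate. Treat the first cycle separately, since fresh material can return less even with sulfate present.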